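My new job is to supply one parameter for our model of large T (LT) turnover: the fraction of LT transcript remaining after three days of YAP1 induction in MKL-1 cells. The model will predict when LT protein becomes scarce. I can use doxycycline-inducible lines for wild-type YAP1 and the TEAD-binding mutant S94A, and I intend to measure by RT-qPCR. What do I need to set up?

The denominator matters most. My instinct is to divide by S94A, since it differs by only one residue. But inducing S94A raises LT transcripts and protein in MKL-1. Dividing by that elevated level would make the remaining fraction too small, and the model would run out of LT too soon. Why the mutant does this is still an open question, and I need a neutral reference whatever the answer.

First, I'll get a line with inducible GFP in the same vector. S94A stays in, because it tells me whether the repression requires TEAD binding.

Second, I'll set up biological replicates of all three lines, with and without 2 μg/mL doxycycline. On day 3, I'll measure LT and small T transcripts, normalized to a stable reference gene.

Third, I'll compare induced with uninduced GFP. Movement in T antigen there would suggest a nonspecific response to doxycycline or overexpression, which I don't want to assign to YAP1.

Fourth, I'll compare the uninduced lines. If they agree, my fraction is simply induced wild type divided by induced GFP. If they don't, I'll calculate:

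d = log2(wild type induced/uninduced) − log2(GFP induced/uninduced)

The fraction remaining is then 2^d. I'll do the same calculation separately for S94A. I expect roughly one half for wild type and something above one for the mutant.

Fifth, I'll carry parallel cultures to day 6 for an LT blot, replacing medium and doxycycline on day 3. A twofold change can fall short of significance by qPCR, so I want protein confirmation before judging a borderline result.

The modelers will get the wild-type fraction relative to GFP, with its uncertainty across replicates, labeled as applying to inducible expression in MKL-1. I'll list S94A against GFP on its own row and keep it out of the parameter.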